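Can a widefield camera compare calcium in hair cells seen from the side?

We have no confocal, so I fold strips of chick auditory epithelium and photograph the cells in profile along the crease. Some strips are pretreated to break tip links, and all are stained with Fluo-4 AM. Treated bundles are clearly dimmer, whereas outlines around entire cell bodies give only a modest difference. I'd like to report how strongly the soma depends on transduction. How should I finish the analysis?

Best answer: Each outline adds together two sources of light. One is cytosolic dye, which dims when transduction ceases. The other is a punctate pool beneath the cuticular plate, apparently inside organelles, which holds its brightness. Even a quarter-hour load at room temperature leaves some of it. With a fraction f of control light in that pool, a cytosolic ratio r is recorded as f + (1 − f)r, so your modest difference is probably an underestimate.

Redraw the outlines to cover just the basal half of each body. Run a line scan from bundle to base on several cells of each kind, and pull the upper border further down in both groups if the puncta extend past halfway. Avoid overlapping cells, since widefield blur can carry a neighbor's apical glow into your region. Omit extruding cells and those with splayed bundles. Then divide background-subtracted mean intensity by that of matched controls, keeping bundles as a separate measurement.

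Basal fluorescence should fall by something like half, though leftover blur may shrink the drop on your microscope.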